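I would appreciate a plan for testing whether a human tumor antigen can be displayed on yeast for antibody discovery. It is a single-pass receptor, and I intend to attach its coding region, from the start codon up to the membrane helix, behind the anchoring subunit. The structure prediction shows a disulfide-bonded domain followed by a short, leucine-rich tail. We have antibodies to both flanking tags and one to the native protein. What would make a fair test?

A fair test needs several versions of the insert, because one failed construct cannot separate a difficult domain from troublesome ends. Human CD19 behind Aga2p loses much of both tag signals and nearly all conformational binding when its signal peptide and hydrophobic membrane-proximal stretch are retained. The odds are that its folding suffers along with its display. Your leader and tail make a similar loss worth checking for.

Put most of your effort into the construct set. Make the domain alone, the domain with the leader, the domain with the tail, and your original design. An exon junction near the domain's edge is a reasonable cut to try, provided you keep the structural cysteines and the epitopes you want.

Run three independent inductions of all four. Overnight growth in galactose induction medium such as SG-CAA at 20 °C is workable. Stain for half an hour at 4 °C, with 10 nM anti-HA if that is one of your tags and 67 nM for the other reagents. Record both tags and native-protein binding. To validate the latter antibody, give cells 10 minutes on ice or at 45, 55, 65 or 75 °C, cool them, and see whether heat reduces staining.

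If shortening raises both binding and display, take the best short version. If it removes binding, you may have cut into the fold or epitope, so move the boundary back. If it changes nothing, use the complete ectodomain without the leader.

If even the best version has bright tags and faint binding, turn to the domain's stability. Introduce about three random nucleotide changes per gene, sort on binding relative to display, and examine soluble hits by size-exclusion chromatography. This gives CD19 around tenfold or more binding signal, though your gain could differ.

Judge the antigen's suitability on the best construct, and commission no library until you have identified it.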